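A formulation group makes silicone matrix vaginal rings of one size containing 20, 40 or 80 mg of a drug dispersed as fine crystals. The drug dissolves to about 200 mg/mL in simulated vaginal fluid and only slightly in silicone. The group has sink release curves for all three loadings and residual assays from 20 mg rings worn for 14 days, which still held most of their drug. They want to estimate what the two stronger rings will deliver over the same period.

Drug must diffuse through the polymer, dissolve in vaginal fluid and be carried away. With a poorly soluble drug, the 0.5–0.75 mL of fluid can apparently saturate despite continuous absorption. Delivery then stops rising with loading, even though sink tests separate the rings. Overlapping aqueous curves warn of this, and each loading needs its own slowing factor, calibrated from worn rings.

Here, however, even 0.5 mL could dissolve 100 mg, more than the strongest ring contains. The fluid will stay far from saturation, so ordinary matrix scaling applies.

1. Let C be the initial drug concentration in the ring, Cs its solubility in silicone, D its diffusion coefficient and S the surface area. Crystals near the surface dissolve first, leaving a depleted layer of thickness h.
2. Dissolved concentration falls across that layer from Cs to nearly zero. Fick's law gives the release rate as dM/dt = SDCs/h.
3. Because C greatly exceeds Cs, the released mass is approximately M = SCh.
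4. Substituting for h gives M dM = S²DCsC dt, which integrates to M = S√(2DCsCt).
5. The rings share their dimensions, polymer and wear time, so everything except C cancels in a ratio. Released mass is proportional to the square root of loading.
6. Subtract the mean residual content of the worn rings from their initial content, and call the result M20. Predict 1.41 × M20 for the 40 mg ring and 2 × M20 for the 80 mg ring.
7. Check that the early sink curves are roughly linear against √t, with slopes near the ratio 1:1.41:2. This tests whether extra drug has changed transport through the matrix.

The derivation fails as a ring nears depletion, but even the weakest ring retained most of its drug. The group can use the square-root estimates.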